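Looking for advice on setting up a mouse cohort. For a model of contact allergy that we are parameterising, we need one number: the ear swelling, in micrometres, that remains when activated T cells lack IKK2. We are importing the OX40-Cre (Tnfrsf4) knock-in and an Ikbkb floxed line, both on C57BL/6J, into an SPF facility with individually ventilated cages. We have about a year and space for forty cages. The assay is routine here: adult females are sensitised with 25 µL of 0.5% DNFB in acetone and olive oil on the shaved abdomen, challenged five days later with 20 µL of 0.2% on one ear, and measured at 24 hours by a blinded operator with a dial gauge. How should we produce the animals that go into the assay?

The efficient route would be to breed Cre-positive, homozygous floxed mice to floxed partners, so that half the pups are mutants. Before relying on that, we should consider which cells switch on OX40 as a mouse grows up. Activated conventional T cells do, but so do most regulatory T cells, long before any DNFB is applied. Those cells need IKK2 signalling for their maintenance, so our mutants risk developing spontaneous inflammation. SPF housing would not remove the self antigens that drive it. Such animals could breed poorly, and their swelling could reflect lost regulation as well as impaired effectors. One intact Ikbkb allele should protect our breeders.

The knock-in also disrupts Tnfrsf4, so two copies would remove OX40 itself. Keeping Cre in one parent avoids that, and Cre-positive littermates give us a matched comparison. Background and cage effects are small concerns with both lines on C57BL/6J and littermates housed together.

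So far we have listed only lymphocytes, yet the gauge measures a whole ear. Keratinocytes use IKK2 in their own inflammatory signalling, so our number also requires that they keep it. Littermates cannot establish this, because any deletion in skin would accompany the same genotype as deletion in T cells.

OX40's familiar biology gives no warning here. It is only through experiment, and on limited evidence so far, that the driver has been found to recombine widely in epidermis and hair follicles. Floxed Ikbkb homozygotes develop skin lesions from around five to six weeks, and do so more slowly even without T cells. Deletion PCR on sorted keratinocytes would expose this activity in our colony.

We should therefore put the mutant immune system into animals with normal skin. We will spend two generations crossing, ending with Cre-heterozygous, flox-heterozygous mothers and homozygous floxed fathers. Their mutant and Cre-positive, flox-heterozygous offspring will donate marrow to irradiated, Cre-negative, Rag-deficient females, which have no T cells of their own to mask the defect. About twelve recipients per group, assayed after ten to twelve weeks, fit our time and space.

Regulatory T cells will still delete the gene, so we should check their numbers and baseline ear thickness before sensitising. The swelling will describe IKK2 loss in both regulatory and activated T cells.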